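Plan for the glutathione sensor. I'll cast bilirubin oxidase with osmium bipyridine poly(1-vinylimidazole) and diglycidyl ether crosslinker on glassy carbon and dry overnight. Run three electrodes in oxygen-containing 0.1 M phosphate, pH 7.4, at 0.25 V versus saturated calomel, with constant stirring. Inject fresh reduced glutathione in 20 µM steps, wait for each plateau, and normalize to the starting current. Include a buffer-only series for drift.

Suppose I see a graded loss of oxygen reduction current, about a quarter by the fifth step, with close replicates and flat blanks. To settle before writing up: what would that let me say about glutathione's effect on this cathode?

Five steps bring glutathione to 100 µM. Flat blanks rule out drift, dilution and the disturbance of injection, while agreement among three electrodes makes a faulty film unlikely. The graded loss is therefore caused by glutathione.

Could it be reacting with the osmium polymer or the carbon instead of the enzyme? Direct thiol oxidation on glassy carbon is very slow at 0.25 V. Electron donation to Os(III) is more plausible, and reoxidation of that osmium would give an anodic current that subtracts from the cathodic one. This would matter if I were claiming an inhibition constant or a particular action on bilirubin oxidase, for which I would need an enzyme-free film for comparison. My question, though, concerns the assembled cathode, and the polymer is part of it. Either route gives a real, concentration-dependent fall in its output, which is the signal the sensor uses.

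I will plot the percentage decrease at each plateau against concentration, with the spread across electrodes and the buffer series alongside, and describe it as a response of the whole film without assigning a mechanism.

I can write that reduced glutathione reproducibly suppresses this cathode's net reduction current in a concentration-dependent way from 20 to 100 µM, reaching about 25% at 100 µM in oxygen-containing pH 7.4 phosphate at 0.25 V versus saturated calomel.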